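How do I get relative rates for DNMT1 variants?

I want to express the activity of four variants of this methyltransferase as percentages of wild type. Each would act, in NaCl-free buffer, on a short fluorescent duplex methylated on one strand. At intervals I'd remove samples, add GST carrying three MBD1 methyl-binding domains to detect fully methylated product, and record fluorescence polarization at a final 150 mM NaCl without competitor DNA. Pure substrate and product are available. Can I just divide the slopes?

Those slopes only mean something if substrate and product give different signals. With short duplexes and no competitor, your fusion hardly tells them apart by polarization at 150 mM NaCl, so an active variant can look dead. At 300–400 mM it discriminates well.

Not every lab sees the same pattern, so first titrate the fusion against both pure duplexes at 150, 300 and 400 mM. Keep your buffer if the curves separate well there, and otherwise use the salt that separates them best.

For a 400 mM readout, mix each NaCl-free sample with an equal volume of 3 µM fusion in 800 mM NaCl and read after 10–15 minutes. This also releases DNMT1 from the probe, where it would add its own polarization signal.

Confirm a linear response with mixtures containing 0–100% product under those final conditions. Then calculate the fraction converted as (sample − substrate)/(product − substrate), using the respective readings. Fit the early, straight part of each time course, divide the slope by enzyme concentration, and report that value as a percentage of wild type.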